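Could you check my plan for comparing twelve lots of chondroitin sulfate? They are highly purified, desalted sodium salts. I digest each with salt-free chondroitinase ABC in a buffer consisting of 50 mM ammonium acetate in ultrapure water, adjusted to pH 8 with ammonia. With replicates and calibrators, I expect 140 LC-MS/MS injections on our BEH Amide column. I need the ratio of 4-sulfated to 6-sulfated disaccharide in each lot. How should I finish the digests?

Most people would simply heat, filter and inject, and that is right here. Digests containing calcium need excess EDTA afterward, because BEH Amide separation reportedly deteriorates without it, presumably through the calcium. Your buffer contains none, and neither your purified substrate nor your enzyme supplies a meaningful amount. You have no established reason to add a chelator.

With internal standard present, treat lots, calibrators and blanks alike:

1. Seal the digests and hold them at 95 °C for 10 minutes.
2. Centrifuge for 5 minutes at about 3,400 × g.
3. Spin the supernatants through 30 kDa regenerated cellulose at the same settings. Choose this material because polyethersulfone and polypropylene plates can shed PEG-like polymers.
4. Combine each filtrate with an equal volume of acetonitrile in a glass insert.

Inject pooled digest until retention settles, and then run the lots in random order. Repeat the pool periodically to confirm that the two isomers remain resolved, as you would in any long series. Calculate each ratio from the calibrated concentrations.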